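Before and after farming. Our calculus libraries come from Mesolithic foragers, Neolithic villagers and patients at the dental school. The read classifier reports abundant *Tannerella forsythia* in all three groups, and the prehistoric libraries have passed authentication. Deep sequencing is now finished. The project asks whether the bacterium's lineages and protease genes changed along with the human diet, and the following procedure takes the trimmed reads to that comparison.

Reads from a species missing from the database are credited to its closest relative. In ancient calculus, "*T. forsythia*" is often its sister, *Candidatus* Tannerella abscondita, which has neither prtH nor forsylisin. Direct mapping could thus suggest that virulence arrived with a new diet.

1. Build genomes from each library by de novo assembly and binning, so that no reference shapes them. Require completeness of 50% or more and contamination below 10%.
2. Gather cultured and metagenomic *Tannerella* genomes of all ages, because named species cover only part of the genus.
3. Define species at 95% average nucleotide identity, and verify that each forms a clade. Everything downstream depends on these labels, which must never rest on missing genes alone.
4. Select one reference per species and map competitively, marking mixed libraries. Call SNPs by species, or their divergence will be counted as change over time.
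5. Compare protease genes among periods one species at a time. Verify absences in the reads, since repetitive genes assemble badly, and leave AT-rich genes unresolved, since they can drop out of ancient DNA.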